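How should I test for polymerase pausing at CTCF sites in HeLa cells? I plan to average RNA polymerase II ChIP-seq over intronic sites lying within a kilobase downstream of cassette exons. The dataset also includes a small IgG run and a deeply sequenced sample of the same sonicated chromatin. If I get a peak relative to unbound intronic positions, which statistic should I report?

Report one that includes that sonicated sample, which is your input. These sites are over-represented in human input chromatin, giving a two- to threefold polymerase bump without any need for pausing. Testing ChIP alone against unbound positions mistakes that for enrichment. Mappability correction won't remove it, and your small IgG run may look flat anyway.

Pair each site with an unbound position in the same transcript, equally far from a splice site. Deduplicate, then plot ChIP and input separately for both groups. In each bin, calculate (site ChIP / site input) / (control ChIP / control input), and run Fisher's exact test on those four summed counts. Shuffle site and control labels to estimate your false-positive rate.

A value near one means no detectable enrichment beyond input. If it is higher because input dips under flat ChIP, suspect false enrichment. Even ChIP that rises more than input could reflect bias from the pull-down, so write "pausing" only if sense-strand GRO-seq, which measures nascent transcription, peaks at the same position.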